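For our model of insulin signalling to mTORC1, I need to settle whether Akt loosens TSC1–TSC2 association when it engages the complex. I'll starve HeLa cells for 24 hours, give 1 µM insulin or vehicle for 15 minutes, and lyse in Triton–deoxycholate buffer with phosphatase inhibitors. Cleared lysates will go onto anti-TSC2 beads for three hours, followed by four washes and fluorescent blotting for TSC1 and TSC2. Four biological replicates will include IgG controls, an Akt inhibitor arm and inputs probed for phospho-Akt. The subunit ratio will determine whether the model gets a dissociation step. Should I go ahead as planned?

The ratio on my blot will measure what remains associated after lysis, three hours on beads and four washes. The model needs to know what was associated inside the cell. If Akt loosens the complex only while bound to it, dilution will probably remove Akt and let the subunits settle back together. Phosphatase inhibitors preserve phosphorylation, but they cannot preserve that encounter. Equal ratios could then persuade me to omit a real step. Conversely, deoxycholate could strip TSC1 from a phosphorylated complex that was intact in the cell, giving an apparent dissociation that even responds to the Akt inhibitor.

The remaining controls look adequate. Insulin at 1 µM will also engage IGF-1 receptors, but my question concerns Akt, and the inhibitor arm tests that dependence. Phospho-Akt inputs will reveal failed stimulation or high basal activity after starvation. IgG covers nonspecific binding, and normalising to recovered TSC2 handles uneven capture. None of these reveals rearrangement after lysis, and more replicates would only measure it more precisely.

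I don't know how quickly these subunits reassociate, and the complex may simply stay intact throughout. A flat result has another explanation that would hold even with perfect preservation. What share of the material I measure is actually undergoing the event? A kinase can serve many substrate molecules while occupying few, so most TSC2 may have no Akt on it. The bulk ratio falls only by the occupied fraction multiplied by the proportion of those complexes losing TSC1. I don't know the occupancy, but a few percent would bury even a dramatic effect in blot noise.

So I won't go ahead with TSC2 as the bait. I'll pull down total Akt from the same treatment arms and measure TSC1 relative to TSC2 in that eluate. Recovery could be poor, so a pilot with plenty of lysate must first show both subunits above IgG in vehicle cells.

An Akt-dependent drop in that ratio, with TSC2 per Akt steady, would justify a step restricted to engaged complexes. I'll call it loosening, because detergent might be completing a separation that was only partial in the cell.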